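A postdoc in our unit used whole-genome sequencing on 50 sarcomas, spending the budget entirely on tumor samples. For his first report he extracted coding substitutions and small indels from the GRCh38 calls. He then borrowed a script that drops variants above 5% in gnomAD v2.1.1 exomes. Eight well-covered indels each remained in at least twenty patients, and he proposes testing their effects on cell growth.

The growth experiments should wait. Good coverage supports the existence of these indels, but their apparent rarity depends on an outdated lookup table. Very common alleles can be wholly absent from that table, however the tumors were sequenced.

He should normalize the variants, obtain current ancestry-matched frequencies and ensure that the script never fills blanks with zeros. Any frequency over 5% in gnomAD genomes, gnomAD exomes, ExAC, 1000 Genomes or a regional panel should trigger removal. Whichever indels persist merit a search in further local data.

For exome pipelines, switching to v4.0 may eliminate about a quarter more calls, though support for that number is limited. He can establish his own by filtering one call set with each release and dividing the increase in removals by the old removal count.

He should also audit discarded calls, including database flags and allele numbers, because true mutations can be lost. Survivors with allele fractions of 40–60% in most carriers are possibly inherited. Testing normal tissue from the same patients would settle their origin.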